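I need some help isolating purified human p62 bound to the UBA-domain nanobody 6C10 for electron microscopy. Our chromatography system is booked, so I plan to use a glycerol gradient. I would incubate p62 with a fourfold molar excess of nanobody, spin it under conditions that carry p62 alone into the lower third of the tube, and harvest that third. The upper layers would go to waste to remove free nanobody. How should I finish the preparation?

Keep the upper layers, because your complex may be in them. This nanobody breaks up p62 oligomers, although it binds the UBA domain and assembly runs through the distant PB1 domain. How it does so is unknown. On size exclusion, the protein moves close to an assembly-defective mutant. Smaller particles also sediment more slowly, so you will have to find their position in your gradient.

1. Incubate 12.5 µM p62 with 0, 1, 2, 4 and 8 equivalents of nanobody for 2 h at 4 °C.
2. Spin these alongside nanobody alone and the assembly-defective K7A/D69A mutant.
3. Fractionate each tube from top to bottom, and resuspend any pellet.
4. Run everything on gels with the input, checking for precipitation and cleavage.

Full-length p62 moving up toward the mutant indicates disruption. Nanobody traveling with p62 in the lower third means that some large assemblies survive.

Pool according to the gels. If your aim is to image intact oligomers, look for another binder and put it through this check before making grids.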